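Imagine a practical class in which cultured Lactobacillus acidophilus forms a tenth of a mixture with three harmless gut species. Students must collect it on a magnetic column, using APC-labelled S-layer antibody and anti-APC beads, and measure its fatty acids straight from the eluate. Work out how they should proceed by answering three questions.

1. Most people would just wash the column and elute. Is that enough?

No. Other species come along despite the selective antibody, probably by adhering to the target.

2. What should the students add?

After bead binding and washing, they should incubate the cells in 0.25% (w/v) trypsin-EDTA at 37 °C for 15 minutes, then load. The target remains fluorescent and capturable.

3. When can they measure fatty acids?

Carry-over falls but may not vanish. They should check both fractions by cytometry, confirm eluate purity by plating and 16S sequencing, and then proceed.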